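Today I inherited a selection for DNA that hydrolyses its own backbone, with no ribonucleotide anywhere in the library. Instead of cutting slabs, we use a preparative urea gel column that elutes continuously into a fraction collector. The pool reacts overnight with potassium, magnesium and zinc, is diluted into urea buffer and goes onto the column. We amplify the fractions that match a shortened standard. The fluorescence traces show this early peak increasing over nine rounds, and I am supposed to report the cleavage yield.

Simply integrating that peak would count every fast molecule as a broken one. The collector changes how we recover DNA, but the separation still depends on gel mobility. With reaction cations in the sample, some guanine-rich strands can remain compact in urea and emerge early at full length. We would amplify them just as faithfully as catalysts. Even losing the peak when I omit the metals would settle little, because cations help folding too.

First I need to know what is in those fractions. I will desalt some, heat it without salt and immediately run it on an analytical gel beside full-length and shortened standards. A real fragment will stay short, while an unfolded impostor will rejoin the precursor. I will also prepare candidates with a different dye at each end and look for two fragments carrying separate colours. Both colours together in the early peak, with no small piece, would point to folding. The usual control of removing the ribonucleotide is unavailable for this library.

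Then I will change how we feed the column. I will add two equivalents of EDTA relative to magnesium and zinc combined. Since that leaves the potassium free, I will ethanol-precipitate and rinse with 70% ethanol. The pellet goes into 7 M urea and EDTA with no salt added. Only when the column is ready will I heat the sample for five minutes at 90 °C, and I will apply it straight away. That timing matters most, because a few minutes of cooling can undo the heating.

The evidence for this artifact is narrow, and I cannot assume it has happened on our apparatus. If the fragments are real, I will calculate yield from a properly prepared run. If the peak is mostly intact DNA, we go back to an early pool.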